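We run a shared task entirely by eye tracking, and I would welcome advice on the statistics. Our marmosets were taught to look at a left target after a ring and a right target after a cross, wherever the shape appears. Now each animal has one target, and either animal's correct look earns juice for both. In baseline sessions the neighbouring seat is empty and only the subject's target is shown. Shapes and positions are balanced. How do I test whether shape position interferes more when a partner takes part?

The natural first move is to test the compatibility-by-session interaction, but that assumes your marmosets know when to leave their target alone. They were trained to choose a target on every trial. If they keep choosing the only one left, baseline accuracy is 50% at both compatibility levels, and the interaction can be significant for no social reason.

Start with the gaze records, because everything else depends on them. For every animal and session type, list raw accuracy, the proportion of own-shape trials with a look to its target (H), and that proportion for the other shape (F). Baseline accuracy is (H + 1 − F)/2. If H is well above F, proceed to the model. If both are close to one, the baseline cannot reveal interference.

In that case, teach go/no-go with shapes at the centre of the display. Make errors impossible at first, then permit them, giving juice for correct looks and for correctly holding back. Build the hold from roughly one second to your whole response window, advancing after two successive 40-trial blocks at 80% correct. Open each test day with a refresher requiring eight out of ten, and verify that H stays well above F in the test itself.

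Run baselines both with and without juice for holding back, counterbalancing their order, since paired animals get juice on their partner's turns. Repeat the paired sessions too if you can, then compare compatibility effects with a binomial mixed model.

Interference in a working baseline shows that a partner is unnecessary. A directed look is a spatial response, so a single button is worth considering as a follow-up. Interference found only in pairs still calls for a matched nonsocial control, because a neighbour can serve as a spatial landmark. With a failed baseline and no retest, say that co-representation remains unresolved.

Results differ across laboratories, and support for retraining is limited. Let your own retest show whether a solo effect emerges, and acknowledge that the original training could carry over.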